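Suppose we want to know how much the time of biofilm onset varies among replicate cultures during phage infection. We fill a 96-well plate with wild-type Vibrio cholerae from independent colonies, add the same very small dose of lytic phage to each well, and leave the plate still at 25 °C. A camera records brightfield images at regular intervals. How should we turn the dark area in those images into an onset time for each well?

Start with what a threshold measures. It selects pixels that are darker than their surroundings, without identifying what holds the cells there. After background correction, the selected area at time t is

A(t) = B(t) + G(t),

where B is detected biofilm that depends on the polysaccharide VPS, and G is any VPS-independent aggregate area admitted to the mask.

G can matter in mutant comparisons. At least one lytic phage causes VPS-null and norspermidine-signaling mutants to aggregate. For those experiments, one images an infected VPS-null strain, in which B is zero, so that its score reveals whether the pipeline picks up G. If it does, the aggregates must be excluded.

Here every culture is wild type, which undergoes lysis in these conditions but does not produce those aggregates. G therefore drops out, leaving A(t) = B(t). An upper size limit would have no aggregates to remove and could only subtract biofilm.

We accordingly apply one ordinary threshold to all wells, define onset as the first time A stays above a fixed level just over background, and report the spread of those times.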